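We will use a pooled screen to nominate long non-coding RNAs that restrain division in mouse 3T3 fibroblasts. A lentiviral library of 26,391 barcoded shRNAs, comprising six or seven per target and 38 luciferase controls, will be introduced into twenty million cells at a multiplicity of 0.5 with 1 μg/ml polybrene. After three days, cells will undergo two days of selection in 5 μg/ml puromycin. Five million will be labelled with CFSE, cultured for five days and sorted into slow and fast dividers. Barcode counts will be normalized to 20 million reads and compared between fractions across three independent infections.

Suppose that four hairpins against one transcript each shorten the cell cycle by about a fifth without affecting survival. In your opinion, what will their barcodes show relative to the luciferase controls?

The narrowest point for library representation is the five million cells taken for labelling, since too few cells per hairpin would let sampling noise mimic or hide enrichment. A multiplicity of 0.5 transduces roughly eight million cells, or 300 per hairpin, and labelling retains about 190 per hairpin. Sorting reduces this further, but with four concordant hairpins and three independent infections, coverage is adequate for a substantial shift.

The proposed effect should provide one. Assuming a cycle of roughly 20 to 24 hours in growing cultures, control cells will divide five or six times in five days, while cells with a cycle one fifth shorter will divide about six to seven and a half times. They will therefore retain roughly two- to threefold less CFSE, enough to shift their distribution between the gates even though the populations overlap.

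All four barcodes should be enriched in the CFSE-dim, fast fraction and depleted from the bright, slow fraction relative to the luciferase controls. The transcript would be properly nominated as a restraint on division.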